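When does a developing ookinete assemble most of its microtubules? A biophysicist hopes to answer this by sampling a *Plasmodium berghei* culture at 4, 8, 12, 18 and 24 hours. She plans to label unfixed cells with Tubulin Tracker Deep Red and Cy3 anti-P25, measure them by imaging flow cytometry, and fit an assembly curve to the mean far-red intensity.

Write background-subtracted signal roughly as S = A × M, where A is dye access and M is polymer. S tracks M only while A stays constant. Yet A apparently approaches zero in intact 24-hour ookinetes, so her curve could fall while microtubules accumulate.

It follows that she must raise A. After dispersal through a 26-gauge needle, cells need **250 µg/mL L-α-lysophosphatidylcholine for 2 minutes, then a wash**, before 45 minutes at room temperature with 1:2000 tracker and antibody. These steps use PBS supplemented with 2 mM HEPES, 2 mM glucose, 0.4 mM sodium bicarbonate and 0.01% BSA. She then resuspends in calcium- and magnesium-free Dulbecco's PBS, filters at 40 µm, acquires, and gates on P25 and shape.

Four-hour cells stain unaided, but the barrier's onset is unknown and findings vary between labs. Each later sample should therefore run both treated and untreated.

Treatment restores access in only some cells, leaving A unknown, so intensity still cannot yield M. She should report labeled fractions, time the appearance of the peripheral pattern, and confirm it by fixed-cell immunofluorescence.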